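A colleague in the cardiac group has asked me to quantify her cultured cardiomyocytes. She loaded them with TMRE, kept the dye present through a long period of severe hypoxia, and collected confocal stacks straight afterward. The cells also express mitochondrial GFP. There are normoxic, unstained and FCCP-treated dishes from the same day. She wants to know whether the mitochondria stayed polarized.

Brightness alone could mislead me. In worm muscle, even wild type, severe hypoxia generates mitochondrial protein aggregates that TMRE stains, which can prop up an average while potential falls. I don't know whether cardiomyocytes do the same, so my first step is to look through the slices for compact spots brighter than the mitochondrion around them. If there are none, I'll skip exclusion.

If they are present, I'll build the mask from GFP so that dim mitochondria stay in, and subtract the background measured in unstained cells. I'll match a spot detector to blinded manual marks, apply it unchanged to all dishes, and drop every spot plus a border one resolution width wide. The median of the surviving pixels, relative to normoxia, becomes my estimate of potential. Spot counts and discarded area go in separate columns.

Some spots could be small, polarized fragments, and I would need an aggregate marker to tell. She should therefore see both the corrected and uncorrected results. The FCCP dishes will show whether the retained fluorescence depends on potential.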